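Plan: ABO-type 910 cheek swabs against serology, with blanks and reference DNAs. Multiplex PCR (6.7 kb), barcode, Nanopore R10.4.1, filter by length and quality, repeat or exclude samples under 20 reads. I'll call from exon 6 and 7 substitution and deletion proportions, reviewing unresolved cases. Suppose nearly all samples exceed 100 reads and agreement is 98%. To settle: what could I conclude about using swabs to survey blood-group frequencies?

Let's start with what could run out, which is intact template. Swab DNA is partly bacterial and partly fragmented, and we need unbroken 6.7 kb stretches. As a rough estimate, 10 ng of human DNA holds 3,000 copies of the locus, so even 5% surviving at that length leaves 150. Losing an allele by chance becomes likely only with a handful of copies. Poor swabs could get there, but widespread dropout would turn many AO and BO people into apparent O, which 98% agreement argues against.

Next we can ask whether the 20-read cutoff is shaping that agreement. At 20 reads, a balanced heterozygote gives three or fewer reads of one allele roughly 0.3% of the time. At 100 reads, its allele fraction is 50% with a standard deviation of five points. Beside that we put sequencing error of roughly 1% for substitutions and perhaps several percent for deletions. Even a 70:30 amplification bias leaves the minor allele well clear of the noise. For the cutoff to matter, many samples would have to sit near it, and nearly all of ours have over five times that depth.

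Finally, we have about 18 disagreements among 910 people. Rare null or weak alleles, sample swaps and serology errors could all contribute. Even if every error went the same way, a group's frequency would shift by about two percentage points, compared with a 95% sampling margin of roughly three points for a common group. The proportional effect could be larger for AB, so we should report the discrepancies by group.

We can therefore conclude that cheek swabs with this workflow are suitable for surveying common ABO frequencies in a population like ours, with agreement of roughly 97–99% and few samples lost to low depth. That supports survey use, though it does not establish transfusion-grade typing or rare-subgroup accuracy.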